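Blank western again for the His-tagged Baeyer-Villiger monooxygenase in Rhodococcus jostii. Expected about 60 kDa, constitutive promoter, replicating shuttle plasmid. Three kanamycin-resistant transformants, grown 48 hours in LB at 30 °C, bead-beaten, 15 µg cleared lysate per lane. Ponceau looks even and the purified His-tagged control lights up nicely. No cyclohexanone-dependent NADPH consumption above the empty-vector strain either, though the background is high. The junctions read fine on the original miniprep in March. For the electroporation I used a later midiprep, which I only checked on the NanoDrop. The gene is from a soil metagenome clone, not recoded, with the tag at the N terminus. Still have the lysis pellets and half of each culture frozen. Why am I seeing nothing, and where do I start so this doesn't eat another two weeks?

I'd suspect the unverified midiprep first. Constitutive expression can favour deletions during regrowth in E. coli, and neither the NanoDrop nor kanamycin resistance shows that the insert survived. Today, digest it beside the March miniprep, send both for whole-plasmid sequencing, and PCR across the cassette from your frozen cultures. Meanwhile, boil the lysis pellets in SDS buffer and blot them beside equivalent amounts of cleared lysate.

Within about three days, you should be able to separate these causes:

- If the cassette is missing or damaged, retransform with fully verified DNA and check colonies by PCR.
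- If the band is in the pellet, the protein is insoluble, which is common with these enzymes. Grow at 18 to 22 °C, then try an MBP fusion if needed.
- If the DNA is right and both fractions are blank, suspect poor expression or degradation. Harvest in exponential phase and enrich on nickel resin before blotting. Check the ribosome binding site and tag frame, and recode if the gene is much less GC-rich than Rhodococcus.

Your fallback is inducible expression, using a pTip vector or E. coli BL21(DE3) at 18 °C.

The NADPH result says little, given the background and that cyclohexanone may not be a substrate. Assay nickel-enriched protein against several ketones and look for products by GC.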